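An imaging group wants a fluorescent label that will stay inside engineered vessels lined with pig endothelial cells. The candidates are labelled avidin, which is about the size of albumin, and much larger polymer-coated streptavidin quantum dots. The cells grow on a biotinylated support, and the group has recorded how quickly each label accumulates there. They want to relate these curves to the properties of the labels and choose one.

Choose by measured flux and route, because size ranks only labels sharing a pathway. Captured amount N grows as dN/dt = PAC, for area A and concentration C, so P = (dN/dt)/(AC). Parallel pathways add, giving P = P(junctions) + P(cells). Junctional sieving limits only the first term. Dots appear to use the second, across broad cell bodies, so their apparent permeability can be roughly four times avidin's. This is uncertain for pig cells, so look for diffuse deposits and remove the cells to confirm capture before choosing.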